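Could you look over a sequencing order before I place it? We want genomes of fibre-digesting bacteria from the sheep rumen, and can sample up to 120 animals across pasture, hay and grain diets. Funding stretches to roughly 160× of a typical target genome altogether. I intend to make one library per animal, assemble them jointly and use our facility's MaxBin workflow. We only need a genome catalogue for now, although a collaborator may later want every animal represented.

Start with about 16 animals at 10× each, drawn from all three diets. Your present order gives each about 1.3×. In simulated communities with total depth fixed, MaxBin, like CONCOCT and MetaBAT, sorts contigs less accurately as samples become more numerous and shallow. I would expect the same in the rumen.

Assemble jointly, but keep one coverage column per sheep. In mouse gut, that is worth roughly a third more high-quality bins than pooling the same reads.

Experience is not uniform across labs, so confirm the number before paying. Build a synthetic rumen community with plausible differences between animals, and distribute 160× across 5, 10, 20, 40, 80 and 120 samples, using a few seeds. Measure precision, recall and adjusted Rand index for MaxBin and for MetaGen, a multinomial mixture that improves as simulated reads are spread out.

If your collaborator does need everyone, use that mixture. Let x_ij be the raw read count for contig i in sheep j. Form K starting groups from the 10–30% of contigs richest in reads, by hierarchical clustering with cosine distance. Then cycle through these updates, normalizing each:

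- Memberships are q_ik ∝ π_k ∏_j a_kj^x_ij.
- Group weights are π_k ∝ Σ_i q_ik.
- Each group's shares across sheep are a_kj ∝ Σ_i q_ik x_ij.

Once the values settle, put each contig in its most probable group. Try several K and take the lowest BIC, −2 log L + K(P+1) log N, where L is the likelihood, P counts sheep and N counts contigs. Expect incomplete strain resolution and difficulty with species that move in proportion.

Adding animals can also make sense if new funding preserves their depth. For a catalogue on today's budget, draft the order for 16 and place it once the simulation supports that range.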